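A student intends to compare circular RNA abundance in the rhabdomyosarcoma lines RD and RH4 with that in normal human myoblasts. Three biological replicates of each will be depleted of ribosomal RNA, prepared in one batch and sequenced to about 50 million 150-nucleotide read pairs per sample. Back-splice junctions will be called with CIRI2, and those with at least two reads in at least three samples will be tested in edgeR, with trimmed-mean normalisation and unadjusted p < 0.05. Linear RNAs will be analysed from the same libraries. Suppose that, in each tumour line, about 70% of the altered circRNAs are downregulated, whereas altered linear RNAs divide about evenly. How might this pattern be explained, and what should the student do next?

Let's start with the counts. Only reads crossing a back-splice junction identify a circle, so many species will be barely detected, and unadjusted p-values will admit false positives. Could that give us 70% down? We would need a directional bias, such as substantially poorer junction recovery in both tumour lines. With matched depth, one preparation batch and a filter that ignores group labels, we have little reason to expect one. Sparse counts make individual calls shaky, but are unlikely to create this skew twice, even allowing for the shared control.

Next we consider normalisation. Trimmed-mean scaling assumes that most features are unchanged, so the even linear split is partly expected. Applied to junction counts alone, it would tend to hide a general loss of circles, so we should take scaling factors from the whole libraries.

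Now the biology. Circles form slowly and accumulate because they are stable, so faster division dilutes them more than it does short-lived linear RNAs. Altered splicing factors could also reduce back-splicing. Myoblasts divide too, so we need actual growth rates to separate these explanations.

Our likeliest reading is a real tendency towards lower circRNA abundance in these lines, beyond changes in host-gene expression. The student should next compare each circle with its own linear host, calculating circular-to-linear junction ratios, and confirm the trend among well-covered circles. Candidates surviving false-discovery correction can be validated by divergent-primer qPCR, junction sequencing and RNase R resistance. Comparing cells at matched growth rates and knocking down candidate splicing regulators would then address the cause.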